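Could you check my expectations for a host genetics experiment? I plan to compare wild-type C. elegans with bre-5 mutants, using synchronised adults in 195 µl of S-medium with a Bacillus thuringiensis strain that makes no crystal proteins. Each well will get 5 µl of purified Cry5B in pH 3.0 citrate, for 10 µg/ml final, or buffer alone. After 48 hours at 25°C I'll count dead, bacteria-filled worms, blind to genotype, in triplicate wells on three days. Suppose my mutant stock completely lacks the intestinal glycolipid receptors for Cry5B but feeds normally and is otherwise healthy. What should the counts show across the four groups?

Your comparison depends on Cry5B reaching the gut in both strains but binding only in the wild type. Its pores damage the intestine, allowing an otherwise largely harmless crystal-free B. thuringiensis to overrun the animal. Since the bacteria supply no crystal toxin, your buffer wells are a true toxin-free baseline, and normal feeding means the mutants are not simply swallowing less.

I would first consider the acidic citrate, because a vehicle effect need not cancel if acid and toxin act together. However, you are diluting it fortyfold into S-medium, which contains roughly 50 mM phosphate near pH 6. A typical 20 to 50 mM citrate stock would add only about 1 mM or less, shifting the pH slightly and equally in every well. It would take a far stronger stock to stress the worms.

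The other difference is that intoxicated wild-type adults, if fertile, may retain eggs and die from internal hatching, then fill with bacteria. Your buffer wells would not fully subtract this, and it could contribute appreciably to the count. But it still follows from Cry5B binding its receptor, so it would widen the expected gap. It matters only if you want to attribute every death to infection, in which case you should use sterile adults.

You should see many dead, bacteria-filled worms in the wild type with Cry5B, and few or none in the other three groups: wild type with buffer, bre-5 with buffer and bre-5 with Cry5B. The exact wild-type percentage will depend on your toxin preparation and bacterial strain, but the mutants given toxin should stay close to their own buffer baseline. That pattern would show that Cry5B needs its bre-5-dependent glycolipid receptors to produce this outcome.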